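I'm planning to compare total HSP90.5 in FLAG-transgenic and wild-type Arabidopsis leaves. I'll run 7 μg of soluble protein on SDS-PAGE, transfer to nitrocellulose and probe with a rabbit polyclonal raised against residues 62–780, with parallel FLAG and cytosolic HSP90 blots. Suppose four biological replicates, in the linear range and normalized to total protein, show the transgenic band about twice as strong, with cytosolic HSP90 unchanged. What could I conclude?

With four replicates, a linear signal and total protein normalization, a twofold difference is well within what a blot can resolve, so the question is what's in the band. A polyclonal against nearly the whole mature protein could also recognize cytosolic or ER HSP90, which run at similar sizes. Could that create your increase? The cytosolic forms are the abundant ones, and they're unchanged. Any signal from them would add equally to both genotypes and pull the ratio toward one. The ER form would have to both cross-react well and rise enough to add as much signal as the entire wild-type band. There's little reason to expect that from expressing a chloroplast chaperone, whereas extra HSP90.5 is exactly what the transgene should supply. Your FLAG blot will show whether the tagged product runs at that position.

So you could conclude that the transgenic leaves contain roughly twice as much soluble HSP90.5 as wild type, counting the endogenous and tagged protein together.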